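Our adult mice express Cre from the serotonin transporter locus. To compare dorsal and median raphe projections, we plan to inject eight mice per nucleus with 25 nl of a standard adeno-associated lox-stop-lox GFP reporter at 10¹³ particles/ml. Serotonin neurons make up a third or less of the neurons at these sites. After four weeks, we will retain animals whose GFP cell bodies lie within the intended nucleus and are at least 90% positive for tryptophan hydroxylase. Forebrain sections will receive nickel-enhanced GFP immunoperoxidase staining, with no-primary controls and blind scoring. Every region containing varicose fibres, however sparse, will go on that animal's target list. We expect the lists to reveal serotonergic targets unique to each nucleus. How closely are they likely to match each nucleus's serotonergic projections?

The lists will match only if the labelled neurons lie in the intended nucleus, represent it adequately, and are the serotonergic source of every fibre counted.

The location criterion addresses spread between nuclei. Transient developmental expression of the transporter in other neurons is irrelevant, because the reporter arrives in adulthood. A 25 nl injection may miss some serotonin neurons, although eight animals per nucleus should reduce the resulting omissions.

The remaining assumption is that GFP requires Cre. A lox-stop-lox cassette leaves GFP in the sense orientation, so read-through or loss of the stop during vector production can permit expression without Cre. Each injection delivers 2.5 × 10⁸ particles to a site where at least two thirds of neurons are not serotonergic. Even slight leak is therefore expected to label some of them.

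The 90% criterion does not remove this risk. Among 1,000 labelled cells, it allows 100 non-serotonergic neurons, and weakly expressing cells may escape the count while nickel enhancement reveals their axons. No-primary controls cannot detect the problem because the GFP is real, and varicosities also occur on glutamatergic and GABAergic axons.

Such contamination might only modestly distort a map of dense projections, but here a single fibre puts a region on the list. Neighbouring non-serotonergic neurons have their own projections, which differ between the two sites, so false targets could recur across animals and look convincingly unique. They could also make a truly unique target appear shared.

The lists are therefore likely to include the major serotonergic projections but to overstate their range, with sparse, apparently unique targets least trustworthy. The study should switch to a double-floxed inverted reporter, at a titre that gives no fibre staining in identically processed Cre-negative mice, and accept a unique target only when its GFP fibres co-label for serotonin or its transporter.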